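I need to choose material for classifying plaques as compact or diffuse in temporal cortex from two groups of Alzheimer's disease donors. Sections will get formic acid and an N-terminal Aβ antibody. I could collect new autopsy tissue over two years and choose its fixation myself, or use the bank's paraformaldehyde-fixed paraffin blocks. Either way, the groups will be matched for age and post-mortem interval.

Unequal delay after death would be the standard objection, but the matching deals with it. I pause because I'm judging texture after a severe treatment, which might loosen any structure that fixation holds poorly. In APP knock-in mice, paraformaldehyde and formic acid can make plaques look diffuse where Bouin's shows them solid, possibly because they formed so quickly.

That requires susceptible plaques, though, and mine are human, which tolerate this preparation. Two years of collecting would buy me nothing on that score. I'll request the banked blocks, cut at about 6 µm, apply the usual formic acid retrieval, and classify the plaques blind to donor group.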